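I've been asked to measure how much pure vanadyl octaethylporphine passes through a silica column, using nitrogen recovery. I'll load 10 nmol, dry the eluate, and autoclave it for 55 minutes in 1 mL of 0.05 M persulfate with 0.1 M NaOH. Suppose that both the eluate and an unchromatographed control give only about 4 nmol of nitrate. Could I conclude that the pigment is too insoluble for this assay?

Both vials would share a reagent as well as a pigment, so their agreement couldn't tell me which was at fault. A mixture that exhausts one of its components can fail equally in every vial.

Mine has about as much hydroxide as the decomposing persulfate will consume. Getting 4 nmol out of a possible 40 might therefore make me abandon a usable assay.

Insolubility is a poor explanation anyway, because strongly alkaline persulfate turns nearly all this pigment's nitrogen into nitrate, straight from the dry film and without ultraviolet. A shortage of base is more probable, though unproven.

I'll keep the persulfate at 0.05 M, raise the NaOH to 0.5 M (2.0 g per 100 mL), and digest at 120°C with column and reagent blanks. Once the control gives close to 40 nmol, I'll calculate column recovery from the blank-corrected ratio of eluate to control.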